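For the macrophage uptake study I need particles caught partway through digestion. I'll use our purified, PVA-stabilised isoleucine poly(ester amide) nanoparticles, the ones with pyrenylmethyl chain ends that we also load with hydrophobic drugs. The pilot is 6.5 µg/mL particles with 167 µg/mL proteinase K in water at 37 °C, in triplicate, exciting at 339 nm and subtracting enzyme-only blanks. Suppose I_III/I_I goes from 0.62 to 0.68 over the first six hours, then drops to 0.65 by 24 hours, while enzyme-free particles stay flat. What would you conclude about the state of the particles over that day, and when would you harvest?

A rise from 0.62 to 0.68 would conventionally mean that pyrene's surroundings became less polar, with the later fall meaning a partial return towards water. It is tempting to read that as six hours of restructuring followed by breakup. But that scale comes from free pyrene, whose symmetry makes its first band especially sensitive to solvent, and its use for particles assumes that the probe is either in the particle or in water.

Neither condition is secure here. Substitution breaks the symmetry and alters the response, and this probe is attached to chain ends, so it need not represent the bulk polymer. More seriously, there is about 26 times as much enzyme as particle by mass. Cleavage could release hydrophobic pyrene-bearing fragments that associate with proteinase K, PVA or each other. Enzyme adsorbing to intact particles could also shelter exposed chain ends. The rise could therefore accompany almost no digestion or nearly complete digestion, and the fall could reflect further fragment cleavage or the enzyme digesting itself.

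The flat enzyme-free particles argue against spontaneous change and simple photobleaching. Water's Raman band lies near 383 nm with this excitation, awkwardly close to band III, but matched blanks should remove it. Those blanks contain no pyrene, however, so they cannot correct for the probe binding to protein. Triplicates would reproduce that effect faithfully.

I can conclude only that the enzyme changes the label's average environment over the day. The turning point does not establish that partly digested particles exist at six hours, and harvesting then risks feeding macrophages either intact particles or soluble debris.

I would fix the harvest time with one direct time course, sampling at zero, one, three, six and 24 hours, with enough volume at the same concentrations to recover material. I would inhibit the enzyme, pellet and wash the particles, and measure remaining polymer and chain length by size-exclusion chromatography. I would harvest where roughly half the polymer remains in a resuspendable pellet, moving earlier if it has already gone by one hour and extending digestion if little has changed by 24.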